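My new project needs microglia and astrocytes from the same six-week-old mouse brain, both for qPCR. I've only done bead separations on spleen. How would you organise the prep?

Dissociate once, pull out microglia with CD11b beads, then isolate astrocytes from the flow-through with ACSA-2 beads. Unlike spleen, brain needs enzymatic digestion and myelin removal, or the columns clog. Allow about four hours.

1. Perfuse with cold PBS, since blood myeloid cells also carry CD11b, and remove the meninges.
2. Digest with Miltenyi's Adult Brain Dissociation Kit for 30 minutes at 37°C. For activation genes, include actinomycin D to limit handling artefacts.
3. Strain at 70 µm, remove debris and myelin, and save an aliquot as unsorted input. Work cold from here.
4. Per 10 million cells, add 10 µL CD11b beads to 90 µL PBS with 0.5% BSA. Refrigerate for 15 minutes, wash and run an LS column, keeping the flow-through and washes.
5. Pellet those at 300 g for 10 minutes, Fc block for 10 minutes, label with ACSA-2 beads for 15 minutes and separate again.
6. Pass each positive fraction over a second column, then pellet and lyse immediately in RLT Plus or TRIzol.

Expect roughly a few hundred thousand cells of each type, so use a micro RNA kit. On a practice brain, compare both fractions with input for Cx3cr1, Aldh1l1, Mbp and Snap25. Oligodendroglia can co-purify with ACSA-2 in juveniles and may still do so at six weeks, so if Mbp stays high, stain for O4 and try anti-O4 bead depletion before step 5. If astrocytes suffer from the wait, split the suspension and run both selections in parallel, accepting half the yield.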